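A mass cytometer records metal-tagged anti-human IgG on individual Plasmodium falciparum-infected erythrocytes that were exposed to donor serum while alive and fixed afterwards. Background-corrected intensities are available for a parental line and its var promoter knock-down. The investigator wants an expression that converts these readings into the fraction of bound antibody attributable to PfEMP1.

Write parental binding as P = A + B, where A comes from PfEMP1 and B from other antigens. A knock-down retaining a fraction r of A gives K = rA + B, so P − K underestimates A. The term rA appears to be about half of K.

To eliminate it, treat live knock-down cells with 10 µg/mL trypsin (15 minutes, 37 °C) before staining. Unlike 1 mg/mL, this reportedly leaves RIFINs intact. The new signal is T ≈ B, giving A/P ≈ (P − T)/P. This approximation is lightly tested, so compare T with a matched SBP1 knockout where possible.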